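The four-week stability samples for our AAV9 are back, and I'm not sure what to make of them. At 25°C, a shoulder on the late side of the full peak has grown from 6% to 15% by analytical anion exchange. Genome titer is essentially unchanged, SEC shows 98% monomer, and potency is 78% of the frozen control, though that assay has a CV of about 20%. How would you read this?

I'd read this as real capsid degradation, most likely deamidation, which adds negative charge and delays elution without changing titer or size. Potency loss is plausible but unproven, since 78% is only about one assay standard deviation below the control.

First run the frozen and 25°C samples back to back to exclude column drift. Then request LC-MS peptide mapping on both, including N57, N329 and N452, with a short, near-neutral digest to limit artificial deamidation. If deamidation has barely changed, probe intact capsids with an antibody to the negatively charged VP1-unique region, whose exposure can also delay elution. About six independent, paired potency runs would bring the standard error to roughly 10%. If material allows, comparing buffer-exchanged shoulder and main peak at equal vg is more telling.

Meanwhile, limit room temperature holds and trend the shoulder at your intended storage temperature, since that is what determines shelf life.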